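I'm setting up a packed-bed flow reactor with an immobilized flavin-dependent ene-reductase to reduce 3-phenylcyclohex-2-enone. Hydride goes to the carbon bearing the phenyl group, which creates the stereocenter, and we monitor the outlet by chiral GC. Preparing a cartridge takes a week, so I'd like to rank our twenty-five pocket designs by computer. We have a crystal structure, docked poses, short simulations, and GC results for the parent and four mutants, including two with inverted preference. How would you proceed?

I would rank them by the quantum-chemical energy gap between hydride delivery to the two faces. The reason is the phenyl on your reacting carbon. As that carbon turns tetrahedral, the ring can run into side chains and its conjugation changes. Force-field simulations describe only the approach, so scoring near-attack frames could favor the wrong product however long you run them.

First, keep every design you can afford to calculate. Drop none because of an unvalidated frame count.

Next, prepare a cluster of about 300–350 atoms for each enzyme. Include the enone, the reduced flavin's ring system, the catalytic residues and the side chains enclosing the substrate. Choose protonation states that fit the mechanism, terminate cut bonds with hydrogens, and hold selected peripheral atoms in place.

Use B3LYP-D3(BJ)/6-31G(d,p) to optimize the bound reactant and a transition state for each face, exploring alternative orientations. Run frequencies at that level, confirming one imaginary mode per transition state, and obtain zero-point energies and SMD solvation at dielectric constant 4. Add those two terms to single-point energies with 6-311+G(2d,2p).

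Subtract the desired route's transition-state energy from the undesired route's to give ΔΔE, and convert it using ee ≈ tanh(ΔΔE/2RT). At room temperature, 90% ee takes roughly 7 kJ/mol.

Do your five characterized enzymes before any designs. This advice rests on limited retrospective work with epoxide hydrolysis, so both inversions must emerge correctly before you rely on it here. Expect errors of several kJ/mol, and call designs tied when they differ by less than the errors you find.

Then view the structures for phenyl collisions with the pocket, tight contacts with the hydride donor, twisting out of conjugation and distorted attack angles. Use these to understand the ranking, while letting energy set it.

Finally, pack cartridges with designs combining a large positive gap and a modest barrier above the bound reactant. A selective but sluggish enzyme will convert little during its residence time.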